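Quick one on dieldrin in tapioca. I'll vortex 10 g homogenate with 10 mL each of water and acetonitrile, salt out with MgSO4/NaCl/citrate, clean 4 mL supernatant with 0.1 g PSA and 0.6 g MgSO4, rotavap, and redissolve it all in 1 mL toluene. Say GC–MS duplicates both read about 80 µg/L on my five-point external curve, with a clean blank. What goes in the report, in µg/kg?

The calculation depends on how much sample the final vial represents. Salting out separates the added water and leaves approximately 10 mL of acetonitrile holding the residue from 10 g, or 1 g per mL. The 4 mL portion therefore represents 4 g, and taking it all into 1 mL of toluene gives 4 g per mL. At 80 µg/L, the vial contains 0.080 µg of dieldrin.

Loss during preparation is the first possible concern. Dieldrin is neutral and very hydrophobic, with a log P around 5, so it strongly favours acetonitrile over brine, and tapioca has almost no fat to hold it back. PSA removes acids and sugars and has little affinity for dieldrin. The 0.6 g of MgSO4 can bind roughly 0.6 g of water, comparable to or above the few tenths of a millilitre expected in the aliquot. Dieldrin is also far less volatile than acetonitrile, so gentle evaporation loses little. These steps, including liquid left on the solids, might cost roughly 10–20%. Substantial underestimation would require something like half to disappear, which is unlikely with these materials.

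The second concern is that co-extractives can shield active sites in the GC inlet and raise the response relative to solvent standards. This mainly affects polar or labile pesticides. For a stable organochlorine in a cleaned, starchy extract, the effect is probably modest and comparable to ordinary method uncertainty. Neither concern justifies an assumed correction, and a routine spiked sample would document their net effect.

The report should give dieldrin as about 20 µg/kg (0.020 mg/kg), from 0.080 µg divided by 0.004 kg. It should state that the result refers to the homogenate as weighed and is not corrected for recovery.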